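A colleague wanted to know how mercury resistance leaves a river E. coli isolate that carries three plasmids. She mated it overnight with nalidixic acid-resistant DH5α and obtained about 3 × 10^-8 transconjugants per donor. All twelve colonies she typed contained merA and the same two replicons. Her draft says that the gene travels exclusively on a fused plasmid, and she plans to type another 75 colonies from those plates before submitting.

At 3 × 10^-8, selection may be catching rare rearrangements, and the recipient can determine which appear, even among recA⁻ laboratory E. coli. More DH5α colonies cannot establish "exclusively". She should mate the same donor cultures with counterselectable DH5α, HB101 and a non-K-12 strain, typing 25 colonies each. Evidence for this effect is mixed between labs, so she should check whether her three tallies differ. She should then transform each product into one plasmid-free host and mate again. A large frequency jump suggests a rare rearrangement followed by efficient conjugation.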